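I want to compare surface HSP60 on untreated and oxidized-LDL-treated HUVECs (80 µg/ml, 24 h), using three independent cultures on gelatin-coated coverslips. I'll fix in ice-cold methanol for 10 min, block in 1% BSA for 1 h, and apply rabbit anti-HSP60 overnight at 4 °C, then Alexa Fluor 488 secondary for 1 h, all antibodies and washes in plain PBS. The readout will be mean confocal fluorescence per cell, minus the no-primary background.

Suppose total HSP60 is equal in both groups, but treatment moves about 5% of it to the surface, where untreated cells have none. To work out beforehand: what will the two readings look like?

Picture one of your treated cells as it leaves the incubator. It has about 5% of its HSP60 on the outside and the rest inside, mostly in mitochondria, behind membranes that antibodies cannot cross. Within moments of meeting cold methanol, its lipids begin to dissolve and its proteins precipitate. Ten minutes later, both the plasma membrane and the mitochondrial membranes are open. Leaving detergent out of the PBS cannot reseal them, so overnight the antibody reaches HSP60 throughout the cell. The untreated cell goes through exactly the same thing.

For this to be a surface measurement, nearly all the internal pool would have to stay hidden, since it is about nineteen times larger than the surface pool. After methanol, much of it will stain. The no-primary subtraction will not remove that signal, because it is real, specific HSP60 binding. In arbitrary units, you would be comparing 100 inside with 95 inside plus 5 outside. Methanol might also strip some loosely attached surface protein, but even losing all of it would give only about 95 against 100, probably within culture-to-culture variation.

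Expect two bright, nearly equal readings, with a mainly mitochondrial pattern and a treated-to-untreated ratio close to 1. That would look like no effect even though the translocation happened, and confocal sectioning will not reliably separate the surface in cells this flat.

To see the difference, apply the primary antibody to live cells for roughly 30–60 minutes at 4 °C, in buffer containing calcium and magnesium to keep them attached. Wash cold, fix with methanol-free paraformaldehyde and then add the secondary. Exclude leaky cells with a fixable viability dye applied before fixation, since oxidized LDL can damage membranes, and check that an antibody to another mitochondrial protein stays negative. Untreated cells should then sit near background, with treated cells showing a modest surface signal.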